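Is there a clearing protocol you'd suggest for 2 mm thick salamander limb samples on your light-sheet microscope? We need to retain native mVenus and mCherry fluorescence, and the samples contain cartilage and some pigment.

I'd use CUBIC, since aqueous clearing preserves both proteins reasonably well.

- Fix in 4% PFA overnight at 4°C and wash thoroughly.
- Delipidate in CUBIC-L for three to five days at room temperature to 37°C, protected from light.
- If the limb has ossified, add two to three days in 10% EDTA at pH 7.4. Cartilage alone doesn't need it.
- Wash, then equilibrate in half-strength and full CUBIC-R+(M) for a day or two each. Confirm that the objective and chamber accept a refractive index of 1.52.

Melanin will remain, and peroxide bleaching damages fluorescent proteins, so peel off pigmented skin or use leucistic animals. If pigment still blocks the view, try DEEP-Clear with anti-GFP and anti-RFP staining as a backup. Test one spare limb first, imaging before and after clearing.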